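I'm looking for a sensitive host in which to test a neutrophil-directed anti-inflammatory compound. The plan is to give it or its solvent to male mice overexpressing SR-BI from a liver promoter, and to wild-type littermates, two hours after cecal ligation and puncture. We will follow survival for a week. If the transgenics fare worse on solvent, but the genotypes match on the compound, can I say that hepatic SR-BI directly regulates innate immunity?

The word "directly" assumes that a change made in one organ skips all the others. But raising uptake in one place can deprive distant tissues that feed from the same bloodstream, and their failure then gets credited to the gene.

Here the tissue at risk is the adrenal cortex, which in mice relies on HDL for stored cholesterol. If it underperforms, inflammation loses a brake, and your compound might simply compensate. You would be describing an endocrine defect as an immune pathway.

This is a real hazard with liver-directed SR-BI overexpression. Despite barely expressing the transgene, the adrenals can lose nearly all their resting lipid, probably to hepatic competition, and supply too little corticosterone in sepsis. Check with Oil Red O sections and a comparison of 24-hour corticosterone between genotypes.

Before making an immune claim, add steroid and matching vehicle arms to both genotypes. Use subcutaneous 6α-methylprednisolone at 1.6 mg/kg plus fludrocortisone acetate at 40 µg/kg immediately after surgery, halving both for four further daily doses. Don't accept matching survival as rescue for either treatment. Steroids can produce a match by making controls worse, so ask whether each genotype does better than it does on vehicle.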